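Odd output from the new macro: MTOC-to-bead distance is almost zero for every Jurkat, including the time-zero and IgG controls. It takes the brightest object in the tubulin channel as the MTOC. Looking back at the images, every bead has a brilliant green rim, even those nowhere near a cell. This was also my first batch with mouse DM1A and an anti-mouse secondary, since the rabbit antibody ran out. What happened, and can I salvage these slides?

Your anti-mouse secondary has almost certainly bound the mouse antibodies coating the beads, including the control IgG. The macro picks that bright rim as the MTOC and measures the distance from the bead to itself. Beads stained with secondary alone should confirm it.

Discard the current distances, but the slides are probably usable, because DM1A should still have labeled the microtubules.

1. Segment the beads from brightfield, autofluorescence or the rims themselves. Enlarge that mask just enough to cover the glow, then search for the MTOC within the cell and outside the mask.
2. Check the overlays for a focus where microtubules converge. A fully polarized MTOC may sit inside the masked zone, so flag those cells as unresolved and report their number per condition. Dropping them would bias you against polarization.
3. If the rims are saturated or the tubulin is too dim, reimage as confocal z-stacks, using a short and a long exposure if needed.
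4. If the macro still struggles, click MTOCs by hand with filenames blinded, or score whether microtubules converge in the third of the cell facing the bead. That tolerates the rim better than an exact distance does.
5. If the coverslips lift off easily in PBS, you can restain with rabbit anti-pericentrin and a highly cross-adsorbed anti-rabbit secondary in a free channel, ideally far-red. Try one spare coverslip first.

Whichever route you take, time-zero and IgG controls should return to a broad spread of distances, like your earlier batches.

Jurkats can also readily engulf anti-CD3 beads, which may then lie near the MTOC without a surface synapse, even when controls look right. Check z-stacks with phalloidin or a membrane stain, report the fraction engulfed, and score only external beads. If you can't check, report proximity rather than polarization.

For the next batch, unless uptake proves rare, use anti-CD3-coated glass and score whether the MTOC is centered and at the surface in z-stacks. Return to a rabbit primary or use directly conjugated DM1A with no anti-mouse secondary. An isotype-specific secondary works only if none of the coating antibodies, including the control, shares DM1A's IgG1 subclass. If you keep beads, it's also worth having the macro flag any MTOC that overlaps one, so this shows up immediately.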